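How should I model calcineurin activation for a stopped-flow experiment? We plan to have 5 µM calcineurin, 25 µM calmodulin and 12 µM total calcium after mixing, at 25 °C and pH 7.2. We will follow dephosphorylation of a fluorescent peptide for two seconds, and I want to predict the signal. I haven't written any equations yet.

Best answer: Start from the fact that your activator must collect several ions, quickly, from a supply too small to fill it. In such systems, intermediate states can dominate, and a standard binding curve may badly overcount the finished form.

You have 100 µM of calmodulin sites competing for 12 µM calcium, even before counting calcineurin's own sites. Assuming instant loading could promise a signal that you cannot detect.

In CaMKII monomer models with scarce calcium and similarly short readouts, calculating full calmodulin at equilibrium can overstate autophosphorylation 100-fold or more relative to lobe-resolved kinetics. That dwarfs the severalfold understatement from letting only full calmodulin bind. The probable explanation is that the two lobes seldom hold their calcium simultaneously. For calcineurin, this is grounds for suspicion, with the size unknown.

Write rate equations for zero, one or two ions on each lobe, both on and off the enzyme. Use calcineurin's own binding and catalytic constants, and include its regulatory subunit in the calcium balance. Plot free calcium and every state, checking that full calmodulin totals no more than 3 µM. Then run an equilibrium version alongside to see whether the two-second predictions diverge.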